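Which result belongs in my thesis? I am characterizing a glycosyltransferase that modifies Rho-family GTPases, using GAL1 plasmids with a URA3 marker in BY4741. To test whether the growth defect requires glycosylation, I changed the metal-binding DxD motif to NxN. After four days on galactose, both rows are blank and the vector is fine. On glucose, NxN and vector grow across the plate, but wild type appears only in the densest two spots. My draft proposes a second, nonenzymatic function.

Build your conclusion on wild type versus NxN on glucose, and hold back the claim of a second function. If that difference repeats, it supports glycosylation-dependent inhibition.

Repressed GAL1 still produces a little protein, and a little of a potent transferase can modify much of the cell's Rho. Galactose increases expression by orders of magnitude, at which point even slight NxN activity could suffice. Once both rows are blank, the plate cannot reveal how different the enzymes are.

To confirm it, retransform all three plasmids and select on glucose medium lacking uracil. Write down whether wild type gives fewer or smaller colonies. Grow several independent colonies per plasmid in that same medium, avoiding raffinose because derepression can favor suppressors. Bring each culture to OD600 1.0, make a fivefold series, and spot 4 µL on uracil dropout plates containing each sugar. Photograph after three to five days at 30°C. Since glucose is now an experimental condition, equal densities and agreement among transformants must vouch for loading.

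Count the spots that grow relative to the vector on each plate, beginning with glucose. Losing k spots corresponds to approximately 5^k-fold poorer growth.

- If wild type alone is impaired on glucose, report support for catalytic dependence and show both plates.
- If both now grow normally on glucose, compare them on galactose. Two blank rows would then be inconclusive, and you would need intermediate expression from a titratable promoter.
- If both are impaired on glucose, move to fewer plasmid copies or a weaker promoter.

Check that NxN protein appears after a short galactose pulse. The evidence for this pattern is qualitative and narrow, with leak and residual activity inferred, so overexpressed NxN might still do nonenzymatic harm. Test the purified mutant for sugar transfer, or mutate another catalytic residue. If that restores growth on galactose without lowering protein abundance, residual catalysis is implicated.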